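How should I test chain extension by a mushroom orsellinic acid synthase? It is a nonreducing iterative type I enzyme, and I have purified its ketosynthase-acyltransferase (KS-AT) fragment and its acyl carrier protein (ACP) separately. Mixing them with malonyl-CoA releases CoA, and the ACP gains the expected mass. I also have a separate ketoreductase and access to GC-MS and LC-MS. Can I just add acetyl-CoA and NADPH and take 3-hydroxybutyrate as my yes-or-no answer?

You could not trust a no. A detached ACP may load properly but fail to support condensation by its own active KS. CoA release is little reassurance, since the AT can simply hydrolyze malonyl-CoA.

Run a second tube with *E. coli* holo-ACP on day one. It naturally works as a separate protein and can give product where redesigning linkers or tuning conditions gets nowhere. This rescue is known from a bird synthase, so for a fungus it is only a cheap precaution.

Check by mass spectrometry that both carriers load and the KS becomes acetylated. If acetyl-CoA does not prime it, make acetyl-ACP from apo-ACP and acetyl-CoA with the transferase Sfp. Use 100 µM of either holo carrier with 5 µM each of KS-AT and ketoreductase, add substrates, and incubate for three hours at room temperature. Include no-KS and cerulenin controls. Look for longer products as well as released 3-hydroxybutyrate, because your enzyme may extend the diketide before reduction.

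Product only in the bacterial ACP tube implicates your excised carrier. If both are empty, check that the ketoreductase reduces each acetoacetyl-ACP, and try the intact synthase in case the KS fragment is responsible.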